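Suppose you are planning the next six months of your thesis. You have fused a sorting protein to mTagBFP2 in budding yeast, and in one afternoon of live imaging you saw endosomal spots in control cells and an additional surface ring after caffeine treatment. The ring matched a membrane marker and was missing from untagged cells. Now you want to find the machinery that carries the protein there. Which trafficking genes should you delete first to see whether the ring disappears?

You cannot choose yet, because there may be no transport to explain. Many mTagBFP2 fusions produce false surface rings that come and go between experiments while passing both of those controls. A mutant could lose its ring by coincidence, and you would chase an irrelevant gene.

So first substitute GFP, changing nothing else in the construct. Image both versions together, with and without caffeine, on at least three days, and score each day's proportion of ringed cells. Start deleting genes only if caffeine reproducibly brings the GFP version to the surface too.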